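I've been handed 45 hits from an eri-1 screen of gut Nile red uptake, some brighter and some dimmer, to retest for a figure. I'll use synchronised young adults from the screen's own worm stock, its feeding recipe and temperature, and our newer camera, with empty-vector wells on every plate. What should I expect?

The camera will change raw intensities, but ratios to the controls on each plate take care of its gain. I am also carrying hits out of a sensitised screen with a readout that moves both ways. Such hits can change sign when the sensitisation is removed, perhaps because the perturbation becomes milder or reaches fewer places. That matters when going from eri-1 to wild type, where a few reverse strongly.

But either route needs a difference in sensitivity between screen and retest. Mine uses the same stock, fed the same way, so neither depth nor tissue reach should shift.

I expect real hits to keep their direction, with somewhat smaller effects because they were selected for extreme scores, and false positives to settle near zero. I'll run the ordinary replicates and report each clone against empty vector.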